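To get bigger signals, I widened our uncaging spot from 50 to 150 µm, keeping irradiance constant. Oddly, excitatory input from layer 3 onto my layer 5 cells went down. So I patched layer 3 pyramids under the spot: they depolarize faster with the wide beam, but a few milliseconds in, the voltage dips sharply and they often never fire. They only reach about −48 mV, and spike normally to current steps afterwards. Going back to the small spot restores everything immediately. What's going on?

The wide spot is most likely recruiting local inhibition that stops your layer 3 pyramids from firing. Tripling the diameter at constant irradiance delivers nine times the light over nine times the area, so you excite many more interneurons. Fast-spiking parvalbumin (PV) cells can fire within milliseconds, ahead of the pyramids, and their GABA-A input then cuts off the pyramid's rise to threshold. That would explain the faster depolarization, the sharp dip and the weaker input to layer 5.

Depolarization block is unlikely with a peak of only −48 mV followed by a dip, and the immediate recovery argues against damage. Receptor desensitization could limit the response, but would tend to produce a smoother sag.

The quickest check is to voltage clamp a layer 3 pyramid near the glutamate reversal potential, around 0 to +10 mV, with a cesium-based, low-chloride internal, and compare the spots. I'd expect a large outward current starting at the time of the dip with the wide beam. To confirm the cause, puff about 10 µM gabazine locally while recording in current clamp, which should remove the dip and restore firing. Keep it brief, since disinhibition with such a large stimulus can trigger epileptiform bursts. If the dip survives, consider an intrinsic potassium conductance, such as SK channels opened by calcium entry, and test with apamin.

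For mapping, I'd return to 50 µm and get a better signal by averaging more repeats or pooling neighboring sites in analysis. If you need larger individual responses, try 70 to 80 µm, or slightly longer flashes with the small spot. Check each setting with loose-patch recordings from layer 3 pyramids, choosing one that gives reliable spikes near the soma and none from distant sites. I wouldn't map routinely in gabazine, because polysynaptic activity would contaminate the results.

Even the small spot may hide some input this way, unevenly across layers. If you need to compare pathway strengths, express Cre-dependent halorhodopsin in PV-Cre mice and map with and without 593 nm light, from 7 ms before to 60 ms after each flash. Confirm that the light stops PV spikes without prolonging the EPSC barrage. The silenced map should better estimate excitatory connectivity, though it remains a lower bound.

Keep any wide-spot maps separate from the rest, as the two beams activate different populations and can't be reconciled by scaling for area.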